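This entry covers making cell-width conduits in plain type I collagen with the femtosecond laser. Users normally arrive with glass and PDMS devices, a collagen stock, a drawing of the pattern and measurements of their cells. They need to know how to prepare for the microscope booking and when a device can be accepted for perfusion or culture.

1. Anchor the gel by pretreating devices with aminosilane, then glutaraldehyde. Collagen tends to peel off bare surfaces.
2. **Set the collagen about 24 hours before your booking and keep it wet.** Conduits are opened by laser-generated bubbles, and fresh gel recloses when these collapse.
3. Find the cavitation threshold in day-old gel at every depth, because deeper conduits run narrower. Try 800 nm, 1.2–1.4 W and a 40×/0.8 NA water objective, varying dose through power divided by speed.
4. Write, aiming initially for 8 µm to keep cells in single file.
5. Let the bubbles clear, which can take two hours. Earlier images can mislead.
6. Accept devices only after confocal reflectance shows lumens and 0.5 µm fluorescent beads pass. Test before seeding, as cells stop beads.
7. If conduits close, review gel age first, since fresh gel is a likely cause.

The interval has only qualitative support, in 4 mg/ml rat-tail collagen. Validate other materials, much larger bores or shorter waits by repeating one pattern across several gel ages.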